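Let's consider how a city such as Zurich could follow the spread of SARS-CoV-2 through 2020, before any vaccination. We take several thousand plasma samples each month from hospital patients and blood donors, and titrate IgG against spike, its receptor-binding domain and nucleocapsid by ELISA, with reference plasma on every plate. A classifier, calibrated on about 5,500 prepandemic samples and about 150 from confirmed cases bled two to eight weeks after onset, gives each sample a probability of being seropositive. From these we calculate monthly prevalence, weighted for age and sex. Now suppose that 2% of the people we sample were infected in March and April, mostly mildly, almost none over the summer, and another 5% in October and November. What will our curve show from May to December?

Our ELISA measures the IgG present on the day of sampling. Levels peak roughly a month after infection and then fall, with nucleocapsid antibodies generally fading faster than those against spike. Mild infections also start from lower peaks. Because we calibrated the classifier on cases bled near their peak, we must ask whether it will still recognise mild cases six months later. Titres could fall severalfold by then, bringing the weaker responders close to the prepandemic range. Using three antigens softens this loss, but reference plasma only corrects for differences between plates.

We should therefore expect close to 2% in May, followed by a sag through summer and early autumn, although sampling noise may blur it. The curve will then climb steeply, lagging the autumn infections by two to three weeks, and reach roughly 6% in December, somewhat short of the 7% ever infected. The depth of the sag depends on our assay, so to recover cumulative infection we need to follow confirmed cases, including mild ones, and correct for declining sensitivity.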